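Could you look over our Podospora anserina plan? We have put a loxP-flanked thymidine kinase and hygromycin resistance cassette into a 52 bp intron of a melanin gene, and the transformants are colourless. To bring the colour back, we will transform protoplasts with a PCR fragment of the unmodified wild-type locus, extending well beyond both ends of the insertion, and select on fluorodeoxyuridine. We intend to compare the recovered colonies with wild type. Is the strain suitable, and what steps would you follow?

How fully colour returns depends on the sequence left at the locus once the cassette is gone. Cre excision leaves a 34 bp loxP plus cloning remnants, and in a short intron this can weaken the gene despite intact splice signals. For Cre rescue I would favour a site about 7 bp upstream of the start codon. The evidence for that is limited and mixed across labs, so you would need to test excisants against wild type.

Your rescue, though, replaces the insertion with unmodified DNA. Homologous recombination removes both loxP sites along with the marker and rebuilds the native intron. Keep your strain and proceed as planned.

1. Purify a colourless transformant and confirm both insertion junctions, so that leftover wild-type nuclei cannot pass for repair.
2. Find a fluorodeoxyuridine concentration that stops this parent but lets wild type grow.
3. Amplify the repair fragment with a proofreading polymerase and verify its sequence.
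4. Transform protoplasts, let them regenerate and apply selection. Carry a sample without DNA through the same steps to reveal background resistance.
5. Purify resistant colonies and genotype them with two flanking primers and one inside the cassette. Correct repair gives exactly the wild-type length. A cassette band alongside it suggests mixed nuclei or an ectopic fragment, so purify again and retest.
6. Confirm the locus with primers lying outside the repair fragment, and sequence across the intron. It should match wild type base for base.
7. Grow several repaired isolates, wild type and the colourless parent from equal inocula, recording when colour appears and how dark it becomes.

Wild type is the right standard for these colonies, and you should expect ordinary pigmentation. If an isolate stays pale, recheck its purity and look for a mutation introduced during PCR or transformation.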